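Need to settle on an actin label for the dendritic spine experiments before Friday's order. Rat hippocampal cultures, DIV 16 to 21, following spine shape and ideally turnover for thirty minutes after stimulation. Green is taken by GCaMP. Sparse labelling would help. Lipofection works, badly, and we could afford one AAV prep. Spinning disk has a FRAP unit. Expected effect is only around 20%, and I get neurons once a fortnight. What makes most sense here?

I'd order one AAV expressing mScarlet-I fused to the N terminus of β-actin, under the synapsin promoter, in AAV1 or DJ. Tagged actin lets you measure turnover by FRAP and follow spine head size, whereas FRAP of Lifeact or F-tractin mostly reports the probe binding and unbinding.

1. Use the first culture to titrate. Infect around DIV 7 with roughly 100, 1,000 and 10,000 genomes per cell. Dilution makes cells dimmer as well as sparser, so choose the lowest dose with usable signal and normal spines.
2. Image at 35 to 37°C with low 561 nm power. For shape, take small stacks every minute for ten minutes before stimulation and thirty after. Actin enrichment itself rises with stimulation, so don't treat intensity as volume.
3. Use separate spines for FRAP, before and at a fixed time after stimulation. Image every second for a minute, then every five seconds for four more. Expect most recovery within a minute or two. Check before Friday that the unit bleaches at 561 nm, which spares GCaMP.
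4. Include mock stimulation and unbleached neighbouring spines, because growth distorts recovery curves. Jasplakinolide at 1 µM should nearly abolish recovery, confirming that you're measuring turnover.
5. For a 20% effect, provisionally allow four to six cultures, with five to eight neurons per condition in each. Run all conditions in every culture and analyse blind, with spines nested within neurons and cultures. That means two to three months, so freeze single-use virus aliquots.

If shape matters most and you can drop turnover, cytosolic mScarlet-I is better, since it shows necks and reports volume with little perturbation. If diluted virus proves too dim, transfect the same construct by calcium phosphate at DIV 7 to 9.

Ask for the plasmid ahead of the virus, which may take several weeks. Even poor lipofection should give the handful of isolated neurons you need to work out the FRAP settings.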